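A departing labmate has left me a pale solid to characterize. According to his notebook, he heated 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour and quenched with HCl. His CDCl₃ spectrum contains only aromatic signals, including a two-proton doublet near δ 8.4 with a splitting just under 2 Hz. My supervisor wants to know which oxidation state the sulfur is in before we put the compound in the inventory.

That narrow doublet is surprisingly far downfield. Its small coupling identifies the protons ortho to the central biaryl bond, and in a twisted dithiol or disulfide I would expect them further upfield. They look like the bay protons of a planar dibenzothiophene. Hot thiolate can produce that ring from this type of precursor by ejecting one sulfur, so the oxidation question is premature. The absence of SH would fit either cyclic compound.

I need the formula first. The precursor's exact mass is 398.116, which puts the neutral dithiol at 370.085, the disulfide at 368.069 and 2,8-diphenyldibenzothiophene at 336.097. I will ask for high-resolution data from a soft source, with sulfur analysis as a backup if fragmentation seems possible.

Since the reaction has so little precedent, I would also like an authentic sample if the mass indicates one sulfur. I can brominate dibenzothiophene at positions 2 and 8, borylate it, and attach phenyl groups by Suzuki coupling. Matching spectra would settle what goes on the label.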